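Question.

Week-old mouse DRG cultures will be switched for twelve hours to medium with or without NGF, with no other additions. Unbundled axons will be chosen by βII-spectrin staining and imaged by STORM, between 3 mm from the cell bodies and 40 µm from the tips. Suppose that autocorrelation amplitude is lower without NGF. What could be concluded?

Model answer. Healthy axons may be poorly periodic near their cell bodies, but both groups are sampled distally, so position is no objection.

The design does identify its objects by a marker, and injury that removes a marker conceals the objects most affected. Isolated neutrophils, for example, release the enzyme by which some blood analysers recognise them, and are undercounted. The equivalent here would be axon stretches losing spectrin, as happens with 10 µM jasplakinolide, where scoring only stained regions overstates protection.

These cultures, however, undergo only twelve hours of NGF withdrawal, which leaves spectrin intensity and coverage unchanged. Selection by spectrin therefore samples both groups fairly.

The usual reading stands. Average the segment curves per axon, take the peak near 190 nm minus the trough near 95 nm, and compare groups. A lower amplitude means that withdrawal has disordered the spectrin lattice while the protein remains in place.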